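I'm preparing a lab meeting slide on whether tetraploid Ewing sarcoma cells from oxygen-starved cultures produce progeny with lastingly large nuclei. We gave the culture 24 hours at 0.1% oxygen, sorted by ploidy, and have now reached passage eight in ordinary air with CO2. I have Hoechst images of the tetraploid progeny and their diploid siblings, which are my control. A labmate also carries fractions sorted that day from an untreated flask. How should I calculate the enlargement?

Make your labmate's untreated diploids, imaged at passage eight, your reference. Sorting does not erase hypoxic exposure. Your sibling diploids may have developed tetraploid-sized nuclei during expansion, so dividing by them could hide most of the enlargement, whereas never-hypoxic diploids should hold steady.

Calculate log2(area / reference median) for every fraction, including the exposed diploids. Recheck each fraction's ploidy now by DNA cytometry, and consult early images to confirm that the reference stayed put. This drift is known from only one line, so check for it across independent sorts.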